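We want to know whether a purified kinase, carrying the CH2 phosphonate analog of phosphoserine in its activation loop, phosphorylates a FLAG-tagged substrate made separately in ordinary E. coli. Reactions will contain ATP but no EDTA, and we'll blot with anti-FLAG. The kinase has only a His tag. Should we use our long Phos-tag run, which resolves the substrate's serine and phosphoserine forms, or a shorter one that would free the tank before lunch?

Chelator in the samples is the usual worry with Phos-tag, but your reactions contain no EDTA.

More interesting is that an unnatural residue is entering a separation timed for natural ones. That matters when the answer depends on a band that the timing doesn't suit. Protein bearing this analog can run much more slowly than its serine and phosphoserine forms and turn diffuse on long runs, which makes incorporation look low.

Your kinase may well do that, but anti-FLAG won't show it. You are reading only the substrate, which contains no analog and receives ordinary phosphate from ATP. However broad the kinase band becomes, your answer is the same, whereas stopping early could merge the two substrate bands that you need. Use the established long run and score the shifted FLAG band.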